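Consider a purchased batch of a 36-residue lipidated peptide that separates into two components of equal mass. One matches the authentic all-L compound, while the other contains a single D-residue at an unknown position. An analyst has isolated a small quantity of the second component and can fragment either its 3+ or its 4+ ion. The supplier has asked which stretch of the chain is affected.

Precursor charge can decide whether the site is visible at all. Although reduced proton mobility seems to favour 3+, that ion may yield a full ladder devoid of positional clues. Begin with 4+ and, because supporting evidence is sparse, test it on a known mid-chain epimer.

Compare repeated higher-energy collisional dissociation spectra of both components at about 20% normalised energy, scaling each to its total matched fragment intensity. The doubly charged y ion with the greatest significant gain over the all-L compound marks a cleavage roughly one or two bonds C-terminal to the D-residue. Expect this only for central sites.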